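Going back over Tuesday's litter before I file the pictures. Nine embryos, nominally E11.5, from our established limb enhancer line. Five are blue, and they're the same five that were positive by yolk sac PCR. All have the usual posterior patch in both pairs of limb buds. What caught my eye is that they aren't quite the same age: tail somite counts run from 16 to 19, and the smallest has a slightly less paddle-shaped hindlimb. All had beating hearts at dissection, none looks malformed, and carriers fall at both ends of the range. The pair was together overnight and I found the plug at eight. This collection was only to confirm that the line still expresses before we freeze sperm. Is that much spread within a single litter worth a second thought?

No, that's normal variation within a litter. Around E11.5 a new somite pair forms roughly every two hours, so 16 to 19 tail somites amounts to about six hours, and it brackets the 18 or so expected at that age. Littermates readily differ that much through the timing of fertilisation, implantation and early growth, and a slightly less developed hindlimb is what the smallest should have.

The collection has answered your question, with the usual pattern in every carrier and staining that matches the genotypes. File the pictures with the somite counts and go ahead with the sperm freeze.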